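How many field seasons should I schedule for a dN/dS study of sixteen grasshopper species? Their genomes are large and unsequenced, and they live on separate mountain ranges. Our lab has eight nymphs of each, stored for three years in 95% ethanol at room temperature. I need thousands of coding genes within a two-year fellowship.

Possibly none. Your schedule assumes that past handling has spoiled the samples, but small readable features often outlive harsh conditions. Fluorescent tags attached to membrane proteins, for example, still trace neurons after freezing, ethanol and xylene.

Your equivalent would be RNA fragments that overlap enough to assemble. Overlook them and you could spend the fellowship replacing usable animals.

Similarly stored spiders can give roughly 90% BUSCO gene recovery and thousands of shared orthologs, probably thanks to dehydration. That isn't established for grasshoppers, so schedule a pilot before any travel. Keep vouchers, blot three nymphs, grind them whole over liquid nitrogen, and extract with 900 µl TRIzol and 8 µl glycogen, scaled to size. Sequence amplified cDNA. If recovery is similar, process the rest and book trips only for persistent failures.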